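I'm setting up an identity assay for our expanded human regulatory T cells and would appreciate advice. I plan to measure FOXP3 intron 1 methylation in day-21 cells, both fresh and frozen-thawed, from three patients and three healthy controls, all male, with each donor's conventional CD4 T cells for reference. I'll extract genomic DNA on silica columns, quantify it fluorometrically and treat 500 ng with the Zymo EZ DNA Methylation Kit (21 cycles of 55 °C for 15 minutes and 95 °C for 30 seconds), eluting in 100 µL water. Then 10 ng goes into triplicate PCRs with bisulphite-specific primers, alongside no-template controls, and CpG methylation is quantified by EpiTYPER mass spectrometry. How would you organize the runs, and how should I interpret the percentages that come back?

Any cytosine that escapes conversion reads as methylated, so the first question is whether the chemistry could fall short. A 500 ng sample contains roughly 0.3 nmol of cytosine, against hundreds of micromoles of bisulphite, so the reagent cannot run out. The programme provides over five hours at 55 °C, with repeated melting to keep clean DNA single-stranded, and bisulphite-specific primers further favour converted molecules. Conversion of roughly 99% is expected, adding about one percentage point. Making a true 10% look like 30% would require over 20% failure, which is implausible here.

The competing concern is loss of template. Ten nanograms of male DNA represents about 1,500 FOXP3 copies. Even if only a tenth remain amplifiable, sampling error at 20% methylation is roughly three points per PCR, or two across triplicates. That limits fine comparisons but is small beside the gap between Tregs and conventional cells. The eluate, nominally 5 ng/µL, supplies ample material.

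The assay is therefore suitable as planned. Six donors with fresh, thawed and conventional samples give 18 conversions and 54 PCRs per amplicon, which fit on one plate. Convert them together, keep each donor's samples on the same chip, and intersperse patients and controls. Alongside the no-template wells, include 0%, 50% and 100% methylated standards to establish background and any amplification bias. Average the same well-resolved CpG units for every sample.

Provided the amplicon covers the Treg-specific demethylated region, conventional cells should read roughly 80–100% methylated and highly pure Tregs roughly 0–20%. Since all donors are male, no correction for an inactive X is needed, and 100 minus the methylation percentage approximates the percentage of cells with the stable Treg signature. Thus 20% methylation suggests about 80% Tregs, while substantially higher values indicate conventional-cell outgrowth or loss of identity. Fresh and thawed samples should agree within about five points.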